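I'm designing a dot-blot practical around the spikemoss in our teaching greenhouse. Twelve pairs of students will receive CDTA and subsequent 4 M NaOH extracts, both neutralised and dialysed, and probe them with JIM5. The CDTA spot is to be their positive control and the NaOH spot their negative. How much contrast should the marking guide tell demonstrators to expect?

Caustic damage to the membrane won't arise with neutralised extracts. However, both controls are defined by what a treatment ought to do, without reference to what this material yields. Such controls can trade places if the target resists the first treatment and remains detectable after the second. Your students would probably see a pale positive and a dark negative, and be marked down for swapping tubes.

Expect the NaOH spot to be the stronger. Spikemoss gives up its homogalacturonan and other pectin epitopes mainly to alkali, and JIM5 still recognises the homogalacturonan after 4 M NaOH, even though that treatment removes methyl esters. Keep JIM5 on both extracts, but present them as unknowns. Use partly esterified citrus pectin as the positive and buffer as the negative, and run one blot beforehand to gauge the contrast for your species.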